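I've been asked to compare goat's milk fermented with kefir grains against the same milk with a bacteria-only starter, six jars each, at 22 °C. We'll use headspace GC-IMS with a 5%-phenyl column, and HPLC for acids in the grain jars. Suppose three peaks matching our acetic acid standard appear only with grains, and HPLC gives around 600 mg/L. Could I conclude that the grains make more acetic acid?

Three matches feel persuasive, but I'd have tested only one candidate, in groups that differ in many products. Several substances can jointly assemble the pattern expected of one. A second method wouldn't rescue me, since it establishes what is in the jar without establishing what the first detector sees.

The grains bring yeast, and so probably more ethyl acetate. That ester can sit on two of the acid's peaks, with diacetyl on the third. Meanwhile, fermented milk can hold 700 mg/L of the acid and show no peaks for it. My bacteria-only jars might actually contain more, and I'd have reversed the result and missed two aroma compounds.

So I couldn't conclude it yet. Some instruments resolve all three on this phase, and nobody knows why they differ, so I must test ours. I'll run acetic acid, ethyl acetate, diacetyl and ethanol one at a time, and send both sets of jars for HPLC. If the bacteria-only jars have equal or higher acid without the peaks, I'll report acid from HPLC and provisionally rename whichever peaks match the aroma standards. If they have less, I'll spike them at matched pH and look again. For a diacetyl overlap, I'll try about 120 °C in the drift tube, or a polar column.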